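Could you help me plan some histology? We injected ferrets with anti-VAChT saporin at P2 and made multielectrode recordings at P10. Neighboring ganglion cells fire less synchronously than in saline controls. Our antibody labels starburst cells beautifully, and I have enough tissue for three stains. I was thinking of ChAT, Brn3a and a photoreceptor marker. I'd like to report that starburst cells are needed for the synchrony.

Swap the photoreceptor marker for calretinin. Your panel could look reassuring, with normal photoreceptors and most ganglion cells present, even if horizontal cells were depleted as heavily as starbursts. Beautiful labeling after fixation doesn't tell you which developing cells take up the conjugate and die.

Cut the P10 retinas vertically and compare matching eccentricities. Use ChAT for starbursts, Brn3a for ganglion cells, and a DAPI counterstain for thickness. In ferret, calretinin reveals both horizontal cell types along the outer edge of the inner nuclear layer. Tally that row by itself, since other labeled cells would mask its disappearance.

Get cells per millimeter for each animal, calculate 1 − (treated density / control density) for each class, and set every loss beside the starburst loss. If horizontal cells are down, confirm with calbindin, which labels the A type, so hold back a few sections.

Evidence for this side effect is limited, and your regimen may escape it. If it doesn't, write that treatment reduced synchrony. Showing that starbursts are required would take an independent, more selective manipulation.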